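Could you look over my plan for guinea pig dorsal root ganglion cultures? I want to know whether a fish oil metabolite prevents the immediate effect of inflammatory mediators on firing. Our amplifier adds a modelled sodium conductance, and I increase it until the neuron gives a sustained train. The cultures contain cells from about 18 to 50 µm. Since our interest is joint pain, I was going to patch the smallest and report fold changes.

Start with the medium–large cells, unless the metabolite's target is confined to small ones. Small neurons are already close to sustained firing, leaving little inflammatory shift to prevent, while larger ones can lose around half their threshold. That evidence is limited and size boundaries vary by species, so pilot both classes with vehicle, using 30 µm as a provisional cutoff. Find the minimum conductance giving more than three spikes at each condition's own rheobase, and divide by capacitance. Compare before-minus-during differences between treatments, keeping zeros, which would break log fold changes.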